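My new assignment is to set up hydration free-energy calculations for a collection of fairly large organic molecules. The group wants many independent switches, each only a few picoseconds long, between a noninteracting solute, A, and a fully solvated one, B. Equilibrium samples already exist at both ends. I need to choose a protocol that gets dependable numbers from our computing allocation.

Ordinarily I'd use linear soft-core coupling, but at this speed it leaves water inside the emerging solute until expulsion becomes costly. I want the coupling to strengthen whenever the water falls behind.

Enveloping distribution sampling provides that feedback if I keep soft cores, make s negative and move the offset:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

For each molecule, I need the gap U_B − U_A at both ends, defined as in the switches and not dominated by singular overlaps. Its means μ and standard deviations σ give me E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The gap then gets pulled along with E, so the cavity forms earlier.

I'll begin at α = −10. That value comes from model systems, and molecular evidence covers just one force field, so I'll check pilot dissipation against linear coupling.

I'll sweep λ steadily in both directions, with E's variation counted as work, and add E(1) to Bennett's A-to-B estimate. I'll budget about 10 ps per switch, since 1 ps is unreliable with either path.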